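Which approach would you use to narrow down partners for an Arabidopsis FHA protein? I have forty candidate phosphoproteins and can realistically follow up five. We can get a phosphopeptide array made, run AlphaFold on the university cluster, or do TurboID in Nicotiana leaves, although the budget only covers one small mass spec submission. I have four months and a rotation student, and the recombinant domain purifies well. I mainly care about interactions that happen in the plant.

I'd use TurboID and spend the mass spec submission there, since it's the only one of the three that samples plant cells. An array shows which peptides can bind, but an FHA domain's partners in cells may also depend on contacts outside the peptide and on how abundant and accessible each site is. AlphaFold is unreliable for ranking short, phosphorylation-dependent interactions.

Compare the full-length bait with a version mutated at the conserved phosphothreonine-binding arginine or serine of the FHA domain, with three replicates each. That comparison picks out phospho-dependent neighbors. Add a compartment-matched TurboID control if you can afford nine samples.

Use the first month to clone and check expression, localization and labeling by streptavidin blot. Start with Agrobacterium at an OD600 of about 0.3, infiltrate 50 µM biotin at 36 to 48 hours, and harvest one to three hours later. Desalt the extracts before adding beads, because leftover free biotin is a common cause of failure. Book the facility now and aim to submit by week seven.

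Meanwhile, have the student map your forty candidates to their Nicotiana orthologs and check for conserved phosphothreonines, shared compartment and coexpression in Arabidopsis. AlphaFold 3 with the phosphate included is a reasonable tiebreaker. Choose five mainly by enrichment over the mutant, but don't treat absence as evidence against a candidate, since its kinase or stimulus may be missing in leaves.

Keep the last six weeks for co-IP or split luciferase with the Arabidopsis proteins, including the FHA mutant and Thr-to-Ala partners, ideally in Arabidopsis protoplasts. TurboID only shows proximity, so use your purified domain with synthetic phosphopeptides to test direct binding for the best hits. If a good hit's peptide binds poorly, try the whole phosphorylated protein before dropping it.

I'd switch to the array if the bait won't label by week five, or if your candidates come from a tissue or condition that leaves can't mimic. In that case, print 15-mers centered on each phosphothreonine beside their unphosphorylated twins, and take the best five, weighing compartment and coexpression alongside signal, into the same plant assays.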